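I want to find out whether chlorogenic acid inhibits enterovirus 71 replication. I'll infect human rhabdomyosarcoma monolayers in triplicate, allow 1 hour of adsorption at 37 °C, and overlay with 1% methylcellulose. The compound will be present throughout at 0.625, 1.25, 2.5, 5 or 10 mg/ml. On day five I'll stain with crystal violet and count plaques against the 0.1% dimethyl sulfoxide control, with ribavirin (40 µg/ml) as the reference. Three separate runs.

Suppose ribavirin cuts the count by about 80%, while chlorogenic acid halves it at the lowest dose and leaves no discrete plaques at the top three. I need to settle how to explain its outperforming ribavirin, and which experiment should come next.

Don't claim that it outperforms ribavirin, because the likeliest explanation is damage to the cells. These doses are roughly 2–28 mM, against 0.16 mM ribavirin. Over five days, millimolar chlorogenic acid can oxidise and generate peroxide, and the higher doses may acidify the medium. Sick cells support less virus, and a detached monolayer cannot show discrete plaques, so check whether those wells stained purple or were bare. Even the halving at the lowest dose is suspect.

Next, measure five-day viability in uninfected cells under matching conditions, using cell counts because this compound can reduce tetrazolium dyes. Then repeat the plaque assay at harmless doses, extending down to a few µg/ml.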